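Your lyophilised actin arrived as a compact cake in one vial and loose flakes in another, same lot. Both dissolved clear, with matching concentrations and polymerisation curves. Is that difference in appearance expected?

Yes, that is normal, even within one lot. A freeze-dried cake is fragile and can break into flakes during shipping, and small differences in how each vial freezes affect how well it holds together. Clear solutions with matching concentrations and polymerisation curves show that the two vials are equivalent, so you can use them interchangeably without further testing.

The appearance worth reporting in a future vial is a sticky, glassy or shrunken residue, particularly if it dissolves poorly, because that can mean moisture has got in. Keep unopened vials dry at the recommended temperature, and let them reach room temperature before opening. Tap or briefly spin flaky ones first so that no material is lost on the cap.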